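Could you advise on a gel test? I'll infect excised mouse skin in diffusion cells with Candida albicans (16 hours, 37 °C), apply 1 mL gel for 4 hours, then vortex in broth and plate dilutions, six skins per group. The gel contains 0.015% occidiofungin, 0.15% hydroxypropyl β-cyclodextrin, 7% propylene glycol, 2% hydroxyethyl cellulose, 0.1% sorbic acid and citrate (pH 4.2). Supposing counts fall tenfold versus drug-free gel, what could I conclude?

Hydroxypropyl β-cyclodextrin keeps poorly soluble drugs in solution by reversibly holding their hydrophobic parts, and it is the free drug that acts on the fungus. Your gel has roughly 1 mM cyclodextrin and 0.12 mM occidiofungin, so some drug could be bound, although the complex releases it as free drug is taken up. Could that binding, or inactivation by another ingredient, mask activity? It could only shrink the difference from drug-free gel, so it would matter if you saw no effect, but it cannot explain a tenfold fall. Any antifungal action of the sorbic acid, propylene glycol or low pH is present in both groups, as is physical removal of yeast by the gel.

Provided the difference is consistent across the six skins per group, you could conclude that occidiofungin is active in this formulation and lowers recoverable viable Candida on excised mouse skin by about 90% relative to vehicle after a 4-hour treatment. Compare log-transformed counts, with each skin as one replicate, and report the one-log reduction with its confidence interval.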